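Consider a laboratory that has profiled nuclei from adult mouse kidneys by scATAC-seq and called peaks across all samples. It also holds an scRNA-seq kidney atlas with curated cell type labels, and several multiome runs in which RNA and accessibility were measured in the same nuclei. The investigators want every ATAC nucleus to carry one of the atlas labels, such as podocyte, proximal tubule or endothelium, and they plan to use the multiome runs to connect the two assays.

First convert both ATAC datasets to gene activity scores. Count each nucleus's fragments over every gene body plus 2 kb upstream, with identical gene definitions and normalization for the multiome data (the bridge) and the unlabelled nuclei (the query).

This step is easy to skip, because a bridge removes the need for shared features and peaks preserve distal enhancers. Yet most peaks go undetected in any one nucleus. Pooling by gene appears to remove more noise than signal, so it can reduce labelling error. The choice of input can matter more than the choice of algorithm.

Keep the bridge, with gene activity as its ATAC modality. In Seurat bridge integration, compute the bridge's ATAC reduction from this matrix and project the query into it. For partial least squares (PLS) regression, proceed as follows.

1. Code the K atlas labels in a matrix Y, with +1 for a cell's own type and −1 elsewhere.
2. Fit Y ≈ X_ref B on normalized atlas RNA. Start with K components and tune by cross-validation.
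3. Apply B to the bridge RNA, and rescale X_bridge B to obtain scores S. Keep them continuous.
4. Fit a second PLS model, S ≈ Z_bridge C, where Z is gene activity.
5. Rescale Z_query C and assign each nucleus its highest-scoring label. If you cluster the scores, zeroing negative values first tends to help.

The evidence for this preference is narrow, especially for fine types, and the sparsity explanation is untested. To check it, let each labelled multiome run serve as the bridge and predict the others from ATAC alone. Map the labels to common categories, then compare inputs and normalizations by balanced error, the mean of the per-type misclassification rates. Peaks may still win with deeper data, better peak selection or states defined mainly by enhancers.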